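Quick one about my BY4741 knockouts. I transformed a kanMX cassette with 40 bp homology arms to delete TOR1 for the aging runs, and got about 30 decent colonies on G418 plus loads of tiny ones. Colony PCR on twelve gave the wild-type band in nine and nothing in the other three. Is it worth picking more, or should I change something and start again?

Don't start again yet, because the three blanks may be your knockouts. TOR1 is about 7.4 kb, too long for ordinary colony PCR, so I assume your wild-type band uses a primer inside the gene. A correct deletion would then give nothing, just like a failed reaction.

Restreak those three and the remaining large colonies on YPD with 200 µg/mL G418. Test whatever grows with a primer upstream of the homology arm and a reverse primer inside kanMX, aiming for 500 to 1,000 bp. Include the parent strain, and amplify an unrelated locus to check each prep. If that fails, use fewer cells or a quick lithium acetate and SDS extraction. Confirm positives by checking the other junction and loss of the internal band. The tiny colonies are usually background from transient expression, so ignore them.

If none is right, the likeliest cause is integration elsewhere, which is common with 40 bp arms. The best fix is to amplify the cassette from the deletion collection's tor1 strain with 300 to 500 bp of flank on each side. Otherwise, extend your arms to 60 bp or add long flanks by fusion PCR. Check your template too, since a plasmid with a yeast origin gives resistant colonies by carryover. In that case, digest the PCR with DpnI or switch to pFA6a.

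For a repeat, transform about 1 µg of cassette into log-phase cells and recover for three to four hours in YPD before plating. Replica plating onto fresh G418 after two days clears most of the background.

Freeze two or three independent clones for the aging runs, and check that they grow on glycerol, because petites will distort your lifespans.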